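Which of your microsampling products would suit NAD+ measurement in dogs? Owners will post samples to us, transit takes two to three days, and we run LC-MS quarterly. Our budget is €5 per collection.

I don't sell products, but my first choice would be a card treated to denature enzymes, such as QIAcard FTA DMPK-B, with a 10 µL capillary. Blood enzymes can degrade NAD+ during drying and extraction, so stabilisation matters most. Get a bulk quote, as €5 will be tight with packaging and may not cover postage.

Have owners prick the warmed ear margin and make two or three measured spots. They should dry these for three hours away from sunlight, seal them in foil with desiccant and post early in the week. A short demonstration video will save failed collections.

Store the sealed cards at −80 °C on arrival. Extract whole spots to limit haematocrit bias, using cold 80% methanol with labelled NAD+ as a starting point. Divert the early LC flow to waste, since card additives can suppress ionisation.

Before ordering in bulk, compare immediately extracted dog blood with cards held for three days at room temperature and 37 °C, then frozen for three months. Aim for consistent recovery and less than 15% change in either direction during storage.

Plain Whatman 903 is cheaper if it passes the same test, though losses in the post are likely. Avoid storing water eluates from plain cards, as NAD+ in human samples can rise even at −20 °C, probably through surviving enzymes, and dogs may be similar. Mitra or Capitainer devices make volume control easier, but will probably exceed your budget. If postal stability fails, have a vet collect and freeze the blood.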